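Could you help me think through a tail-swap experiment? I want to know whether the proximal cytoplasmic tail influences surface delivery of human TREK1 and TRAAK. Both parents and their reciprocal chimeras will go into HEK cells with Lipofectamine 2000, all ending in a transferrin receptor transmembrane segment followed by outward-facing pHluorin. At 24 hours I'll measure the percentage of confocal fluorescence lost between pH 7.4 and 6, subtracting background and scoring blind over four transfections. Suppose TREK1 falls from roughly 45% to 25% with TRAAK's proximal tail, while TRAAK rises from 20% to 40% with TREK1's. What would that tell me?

It would tell you that the proximal tail is a major, transferable determinant of surface expression, with TREK1's version favouring the surface more than TRAAK's. The parents differ by about 25 percentage points and each swap moves the signal by about 20, so this segment would account for most of the difference, provided the shifts hold across your four transfections.

The reciprocal pattern is what makes this convincing. A fall in TREK1 alone could mean a poorly folded chimera, but that would hardly explain TRAAK gaining surface expression from the opposite swap.

The readout also suits the question. The transferrin receptor segment carries pHluorin to the outside, where a brief change to pH 6 quenches most of the surface signal while largely sparing the internal pool. Taking a percentage within each cell limits the influence of transfection efficiency.

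Could tethering the tail to an extra membrane segment distort trafficking? It might shift the absolute values, but all four constructs carry the same addition at the far end of the tail. To create your result, it would have to act differently on the two proximal sequences, and do so consistently in both channel backgrounds. Nothing here suggests that, and the comparison stands.

Since 24 hours reflects the balance of delivery and removal, I would report that the proximal tail largely sets the difference in surface fraction between TREK1 and TRAAK in HEK cells.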